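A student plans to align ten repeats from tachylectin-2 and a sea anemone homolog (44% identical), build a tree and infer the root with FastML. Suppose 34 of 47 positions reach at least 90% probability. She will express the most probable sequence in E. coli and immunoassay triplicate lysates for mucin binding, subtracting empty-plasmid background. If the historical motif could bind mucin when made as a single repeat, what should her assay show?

The most probable sequence is unlikely to be the historical one. If the 13 uncertain positions average roughly 60% probability, about five will be wrong, and the chance of getting all 13 right is around 0.1%. Stable proteins often tolerate such errors. However, a lone 47-residue repeat must assemble with other copies to form a five-bladed propeller, so its folding is probably marginal, and each error appears five times. Triplicate lysates only retest the same guess. She should therefore also screen a library of plausible alternatives at the uncertain positions and check soluble expression. Signal above background would support ancestral binding, but her single construct could well show only background even if the historical motif bound mucin.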